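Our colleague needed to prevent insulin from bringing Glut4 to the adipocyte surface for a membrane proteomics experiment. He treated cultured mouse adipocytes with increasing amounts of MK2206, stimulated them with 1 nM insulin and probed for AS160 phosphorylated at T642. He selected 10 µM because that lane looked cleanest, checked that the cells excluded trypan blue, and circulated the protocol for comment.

The proposed dose may be roughly ten times what he needs. Translocation can stop completely well before T642 phosphorylation does, so the lanes he rejected may represent fully blocked cells. Dye exclusion shows only that the cells are alive and cannot establish that the drug acts through Akt.

He should choose again using HA-Glut4-GFP. Two hours without serum should precede an hour in vehicle or MK2206 (0.01 to 10 µM, half-log spacing) and half an hour with or without insulin. The readout is surface HA over GFP, corrected for background, from about 50 unpermeabilized cells per condition in three or more experiments. He wants the smallest dose for which (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone) falls below a limit fixed beforehand, say 0.1.

Approval should also depend on resistant Akt2-W80A restoring a normal insulin dose-response at that concentration. Its resistance cannot be assumed beyond 1 µM. Because experience varies among groups, he should lay the new curve beside his blots to see whether they diverge.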